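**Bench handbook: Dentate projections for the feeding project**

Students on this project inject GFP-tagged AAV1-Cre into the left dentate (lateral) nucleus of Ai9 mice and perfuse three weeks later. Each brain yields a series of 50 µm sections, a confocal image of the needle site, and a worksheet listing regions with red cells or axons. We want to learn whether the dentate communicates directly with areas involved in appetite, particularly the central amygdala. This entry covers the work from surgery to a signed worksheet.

Steps 2 and 3 matter most. Even when the needle site looks clean, amygdala axons may belong to parabrachial neurons that the virus infected directly.

1. Deliver a low volume high in the dentate. Leakage seems to increase with volume and probably follows the superior cerebellar peduncle. We accept losing some true targets.

2. Mount every section through the rostral pons. Track the peduncle forward and search the left parabrachial nucleus from end to end, including the external lateral part, because it surrounds the tract. Check neighboring cerebellar, cochlear, and vestibular nuclei for spread as well.

3. Lock laser power and gain, then image GFP in the core, right ventrolateral thalamus, and parabrachial nucleus. Parabrachial cells about as bright as the core were probably infected, whereas faint nuclei fit cerebellar input. Red intensity is uninformative because very little Cre saturates it.

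4. Record dense left central or basomedial amygdala fibers and any reuniens cells, since these warn of parabrachial involvement. Suprachiasmatic cells are a less certain sign.

5. Fail any mouse with substantial parabrachial infection or heavy labeling along its projections. Write down minor infection and check whether novel targets rise with it. Matching littermates offer no reassurance, as all may have leaked.

6. Compare the worksheet with published tracer maps. Expect mainly the right red nucleus, zona incerta, superior colliculus, and motor and intralaminar thalamus, which stand on independent evidence. Enter parabrachial targets without established dentate input as "unresolved, may be leakage." An amygdala claim needs separate support, such as dentate cells labeled retrogradely from it.

7. List oddities separately. Occasional striatal or cortical somata could reflect a second synaptic jump, and area postrema labeling could come through the bloodstream.

Bring borderline brains to lab meeting. The observations behind these rules are few and qualitative, and they establish neither a safe volume nor a numerical limit for failure.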